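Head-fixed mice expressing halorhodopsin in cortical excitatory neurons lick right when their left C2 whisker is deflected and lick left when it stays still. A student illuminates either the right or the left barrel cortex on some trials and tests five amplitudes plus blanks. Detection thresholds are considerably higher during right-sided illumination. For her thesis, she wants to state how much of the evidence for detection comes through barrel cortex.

1. Add simultaneous silencing of both hemispheres: why does this matter most?

Silencing one side can bias the answer itself, toward "no" when contralateral to the whisker and toward "yes" when ipsilateral. Her comparison adds these two shifts together and calls the total a sensory deficit. Bilateral silencing can cancel them, often leaving a far smaller effect.

2. What should she calculate?

She should interleave all three conditions with laser-off trials, matching light per site, and fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) to each. The intercept b0 describes bias, and the slope b1 describes sensitivity. The drop in b1 from laser-off to bilateral trials estimates the sensory contribution. Fits to unilateral data alone can miss that drop.

3. What must she check before trusting the estimate?

Evidence is limited and laboratories report mixed outcomes, so she must demonstrate cancellation herself. False alarms and b0 should shift in opposite directions on the two sides and sit near baseline bilaterally. She should also record from cortex, because incomplete silencing can spare performance.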